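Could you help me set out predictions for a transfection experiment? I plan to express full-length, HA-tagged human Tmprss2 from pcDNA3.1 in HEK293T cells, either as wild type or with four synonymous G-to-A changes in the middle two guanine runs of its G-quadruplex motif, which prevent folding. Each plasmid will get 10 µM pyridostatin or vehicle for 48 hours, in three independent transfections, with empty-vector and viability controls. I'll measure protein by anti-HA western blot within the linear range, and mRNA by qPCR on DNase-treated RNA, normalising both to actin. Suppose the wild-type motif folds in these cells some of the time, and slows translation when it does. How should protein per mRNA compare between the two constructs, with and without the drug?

I'll start with what the fold does to each message. Wild-type RNA spends some time folded and is translated more slowly then, while the mutant stays open. Provided that slowing reduces output, the mutant should make more protein per transcript. Pyridostatin should hold more wild-type RNA in the folded state, but has no equivalent site to stabilise in the mutant.

I do wonder whether the new codons could change output by themselves. Synonymous codons are decoded at different rates, and A-ending ones are often less favoured in human cells. But I'm changing four codons out of roughly 500, and ordinary decoding differences would have to become severe pauses to matter. My rough expectation is a few percent, below what a western resolves, and probably in the direction of lowering mutant output. Any effect on RNA stability is largely handled by dividing by mRNA. A fixed codon effect would also cancel when I compare each construct with its own vehicle control.

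I also consider that 48 hours of pyridostatin could depress transcription or translation generally. That might shift both constructs noticeably, but they share a promoter and nearly all their sequence, so I see little reason for general stress to single out wild type. The mRNA measurement, viability control and treated mutant cover this well.

I therefore expect the mutant to give more protein per mRNA than wild type in vehicle. Pyridostatin should lower wild type further while leaving the mutant about unchanged, apart from any shared drug effect. The order should be mutant with vehicle roughly equal to mutant with drug, then wild type with vehicle, then wild type with drug. The untreated gap may be modest if folding is infrequent, and the most telling result is a mutant-to-wild-type ratio that rises with the drug.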